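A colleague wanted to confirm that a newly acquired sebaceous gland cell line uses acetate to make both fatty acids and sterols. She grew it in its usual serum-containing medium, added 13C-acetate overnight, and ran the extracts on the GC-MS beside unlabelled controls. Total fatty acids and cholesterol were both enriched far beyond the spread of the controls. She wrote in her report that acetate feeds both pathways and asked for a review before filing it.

Her conclusion is sound. The concern with serum-grown cells is that imported and pre-existing lipid can swamp a small amount of newly made product. Since excess enrichment equals incorporated tracer carbon divided by total pool carbon, an abundant class such as fatty acids may stay at natural background despite active synthesis. When the expected excess is comparable to control scatter, a flat result settles little, and 14C labelling is the better test.

Her fatty acids, however, are plainly enriched, as is her cholesterol. Whatever unlabelled lipid the cells contained, it did not conceal either signal. She also claims only that both pathways use acetate, so she does not need to convert enrichments into amounts. A radioactive experiment would add cost without changing that answer.

She should finish in the normal way, subtracting the matching control's 13C fraction from each labelled value and plotting each lipid species with its replicates. The labelled cholesterol is expected, because these mammalian cells make it themselves. With that figure attached, the report can be filed.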